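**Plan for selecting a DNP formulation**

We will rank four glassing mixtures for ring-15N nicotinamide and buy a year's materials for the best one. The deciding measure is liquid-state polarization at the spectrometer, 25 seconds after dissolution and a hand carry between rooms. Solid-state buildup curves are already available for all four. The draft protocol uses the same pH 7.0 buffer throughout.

We will replace that buffer with ordinary water made alkaline enough to deliver every sample at pH 12–13. Otherwise, rapid low-field relaxation would erase nearly all signal and we would be ranking noise. Merely exceeding the pKa is insufficient, as lifetime continues rising far beyond it. Protective additives and magnetic carriers are unnecessary. We will avoid D2O, which offers no rescue at neutral pH and diminishes T1 and polarization in base. Since reports conflict, we will first test one mixture at neutral and high pH to confirm the benefit here.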